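Hydra bathed in gadolinium grow many extra actin cups, the structures with which their cells gulp fluid. Yet dye-filled vesicles do not detectably increase. The cups may stall, or the vesicles may be too weakly acidic to light up the dye.

A small protein designed to grip a receptor can likewise be well folded and heat-stable, yet bind poorly until a distant crosslink is added. Possibly its helices were misaligned. In both cases, a convincing structure promises more than the functional test delivers.

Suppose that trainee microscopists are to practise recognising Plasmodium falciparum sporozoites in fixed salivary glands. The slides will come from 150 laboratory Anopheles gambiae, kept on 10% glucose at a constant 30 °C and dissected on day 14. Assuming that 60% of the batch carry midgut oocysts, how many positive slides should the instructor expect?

The tempting answer is 90, but it treats a visible structure as a completed job. The oocyst corresponds to the cup or the fold, and gland invasion to uptake or binding. Whatever fails in between will leave the class short of examples.

Heat continues to harm this parasite after oocysts form. Almost all oocyst-positive mosquitoes become gland-positive at moderate temperatures, but the share plunges above 28 °C, reaching about 14% at 30 °C. Waiting will hardly help, since successful development is about 90% complete by day 11.

Give conversion its own factor: 150 × 0.60 × 0.14 is about 13 slides. The factor is thinly supported, so dissect a pilot batch to its gland plateau before fixing the class size.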